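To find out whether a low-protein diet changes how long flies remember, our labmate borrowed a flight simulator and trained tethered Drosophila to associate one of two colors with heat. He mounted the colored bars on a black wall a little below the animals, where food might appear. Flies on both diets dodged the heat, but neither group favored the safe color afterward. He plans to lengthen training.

Move the bar centers to about 20° above the eye's equator before adding any training. That is a height of 0.364 times the arena radius above the eye. Mount the heads level, since pitching them upward lowers the frontal image by about the same angle. With a black surround, bars at or below eye level can leave almost no memory even in flies that distinguish them and dodge the heat, so these scores cannot settle the diet question. Treat 20° as a starting value, and confirm heat-off memory in normally fed flies first.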